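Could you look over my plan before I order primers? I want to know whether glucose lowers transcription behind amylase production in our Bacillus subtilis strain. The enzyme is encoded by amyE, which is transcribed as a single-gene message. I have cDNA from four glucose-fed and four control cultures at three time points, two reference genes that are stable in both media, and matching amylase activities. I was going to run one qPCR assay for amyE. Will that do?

Yes, it will. One target can mislead when it stands in for a biosynthetic operon, whose members may move in different directions under the same treatment. Your enzyme comes from one gene on its own message, so you are measuring the very transcript you are asking about.

Confirm that the primers amplify with close to 100% efficiency. Take amyE Cq minus mean reference Cq for each sample, then subtract the glucose group's average from the control average at each time. Report these log2 fold changes with confidence intervals beside your activities.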